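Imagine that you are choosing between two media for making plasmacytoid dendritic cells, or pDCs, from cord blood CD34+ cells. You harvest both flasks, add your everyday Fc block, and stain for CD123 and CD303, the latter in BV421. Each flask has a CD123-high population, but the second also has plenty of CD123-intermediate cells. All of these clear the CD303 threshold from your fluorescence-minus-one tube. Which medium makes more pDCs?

You want to say the second, but it may just grow more cells that grab antibodies. Intermediate cells can stain while making hardly any CD303, probably because they carry CD64, a high-affinity receptor for IgG. Your everyday block may not touch that binding. And your control tube? You left the antibody out, so it had no chance to stick.

Here is what you do. From each flask, stain an unblocked aliquot, one with your everyday block, one with human IgG, one with TruStain FcX and, above all, one with those last two together. Begin at 2.5 microlitres per blocker in 50 total, and titrate the IgG. Give it 15 minutes at room temperature, and don't wash before staining.

Now follow each population separately. With the combination, nonspecific staining should almost disappear, while real CD303 stays on the CD123-high cells. Rank your media by the yield of those cells. The evidence here is narrow, and CD64's role is inferred, so if intermediate staining survives, sort the cells and check for the CD303 transcript, CLEC4C.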